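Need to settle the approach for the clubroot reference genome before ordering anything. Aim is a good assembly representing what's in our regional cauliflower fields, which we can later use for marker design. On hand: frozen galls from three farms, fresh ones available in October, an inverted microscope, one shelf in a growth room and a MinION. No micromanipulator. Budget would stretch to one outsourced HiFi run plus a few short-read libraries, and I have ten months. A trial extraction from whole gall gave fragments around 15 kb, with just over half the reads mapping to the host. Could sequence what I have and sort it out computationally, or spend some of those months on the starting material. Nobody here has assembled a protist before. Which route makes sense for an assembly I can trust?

Spend the first five months on the material. Host reads are easy to filter, but mixed field genotypes can produce a mosaic assembly.

Start isolates from single infected cells, which are usually nearly pure and establish far more reliably than single spores. Frozen or cauliflower galls are unproven for this, so passage yours on susceptible canola now (five weeks, 20°C). Digest fresh galls in protoplast buffer with 1% cellulase and 0.5% pectolyase for 90 minutes. Pick intact, spore-filled cells under your microscope, wash off free spores, bead-vortex each and inoculate three seedlings.

Bulk up several isolates and choose one with a locally typical pathotype. Confirm purity with 40-fold short reads, accepting about 1% mixed SNP calls or less.

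Purify spores on a density gradient, treat with DNase before gentle lysis, and check length and host content on the MinION. Aim for 20 kb or more and 50 to 100-fold HiFi coverage of the 25 Mb genome, then assemble with hifiasm. Use remaining short reads for each farm's diversity.

If nothing galls by month four, sequence spores from one fresh October club, accepting some mixture.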